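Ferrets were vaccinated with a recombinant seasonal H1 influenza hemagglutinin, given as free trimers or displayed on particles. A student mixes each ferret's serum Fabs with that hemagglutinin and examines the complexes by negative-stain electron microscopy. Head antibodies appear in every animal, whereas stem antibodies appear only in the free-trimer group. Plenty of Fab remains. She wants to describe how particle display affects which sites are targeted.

**Question 1. Can she conclude that the particles elicited no stem antibodies?**

No. The images show only antibodies that decorate enough intact trimers to form a recognizable class. On the vaccine protein, dominant strain-specific responses may hide minor ones at conserved sites. Agreement among ferrets does not settle the matter, because all were examined with the same probe. A related hemagglutinin with a different head and a conserved stem may reveal what that probe missed.

**Question 2. What should she do with the remaining Fabs?**

She should map every ferret on both the vaccine protein and a related one.

First, she picks a stable, properly folded H1 trimer that the animals never encountered, checking that it conserves the stem and binds their sera in ELISA. Next, she splits each Fab sample and makes a separate complex with each protein. A starting recipe is 15 µg trimer with 0.5–1 mg Fab overnight, followed by size exclusion. She uses identical conditions and similar particle counts for both groups, and records epitopes and any trimer breakup.

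Finally, she counts a site as targeted if either probe shows it, and compares groups on each probe and on these merged lists. The vaccine protein stays in because the second protein may miss head responses.

**Question 3. How should she interpret and verify the outcome?**

If the group difference vanishes, display may have changed the prominence or visibility of stem antibodies. If it persists, she should test it by competition with a known stem antibody and write "not detected with these probes." Each merged list is a minimum, and new sites are a reason to consider a third probe.

Support for this approach is slim and comes from HIV Env. Repeating the original complexes will help her separate a probe effect from chance in hemagglutinin.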